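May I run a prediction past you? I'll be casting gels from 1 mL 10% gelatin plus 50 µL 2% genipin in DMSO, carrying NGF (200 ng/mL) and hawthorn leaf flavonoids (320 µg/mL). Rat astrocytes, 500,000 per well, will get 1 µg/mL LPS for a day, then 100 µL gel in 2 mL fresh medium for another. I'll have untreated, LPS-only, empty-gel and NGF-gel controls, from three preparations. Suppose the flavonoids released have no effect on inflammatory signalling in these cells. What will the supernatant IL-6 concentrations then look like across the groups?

Your gel contains one ingredient that could lower IL-6 independently, because free genipin is anti-inflammatory. Complete release would give roughly 200 µM, enough to matter. However, gelatin's amines are in severalfold excess, so proper curing should consume most of it. Any remainder, along with at most about 0.24% DMSO, is shared by your empty-gel and NGF-gel controls.

Could the flavonoids lower the reading without affecting signalling? They would have to kill cells, interfere with the assay or appreciably change genipin release. At no more than about 15 µg/mL in the medium, and only about 0.3% of the gelatin's mass, large effects seem unlikely. A viability measurement and an IL-6 spike into gel-conditioned medium would check the first two.

I would expect low IL-6 in untreated wells and clearly elevated IL-6 in LPS-only wells, since activated astrocytes should keep secreting after the medium change, though perhaps more slowly. All three gel groups should also remain elevated, near LPS-only or somewhat below it if residual genipin or NGF contributes. The flavonoid-plus-NGF gel should be essentially the same as the NGF gel, and that is the comparison to use, because a drop relative to LPS alone would not establish flavonoid activity.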